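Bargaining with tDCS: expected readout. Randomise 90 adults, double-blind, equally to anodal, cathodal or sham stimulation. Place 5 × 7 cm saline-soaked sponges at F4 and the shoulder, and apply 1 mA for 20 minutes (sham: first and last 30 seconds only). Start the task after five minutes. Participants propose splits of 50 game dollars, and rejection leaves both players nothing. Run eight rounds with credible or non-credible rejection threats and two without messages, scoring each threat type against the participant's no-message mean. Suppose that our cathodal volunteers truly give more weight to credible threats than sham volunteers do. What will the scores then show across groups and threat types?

A proposer who takes a rejection threat more seriously should offer more to avoid getting nothing, so extra weight on credible threats should appear as a larger rise above the no-message mean.

One concern is that your baseline is also collected under stimulation. If cathodal stimulation changed general generosity, though, that shift would largely subtract out, and it would cancel exactly from the credible minus non-credible contrast. Another is headroom, since people have little reason to offer more than a threat demands. Hiding the effect would require nearly all sham participants to meet the demand already. Ordinary offers are roughly 20 to 25 dollars out of 50, so this is unlikely unless your demands are very modest.

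You should therefore see higher credible-threat scores in the cathodal group than in sham. If the extra weight is specific to credible threats, non-credible scores should be smaller and similar in those groups, giving a group by threat type interaction with a wider gap under cathodal stimulation. Test that difference in gaps directly. Your supposition does not fix the effect's size or predict the anodal result, because the two polarities need not have opposite behavioural effects.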